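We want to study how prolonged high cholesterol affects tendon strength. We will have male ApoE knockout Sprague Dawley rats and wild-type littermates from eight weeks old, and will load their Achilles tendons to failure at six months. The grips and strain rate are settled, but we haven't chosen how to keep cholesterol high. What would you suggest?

You can raise a substance in the blood by restricting its removal or by increasing its supply, and your model already does the first. Doing both can overshoot badly, because the system has little spare capacity to absorb the extra. For you, the ApoE deletion is the restriction and a rich feed would be the supply. Ordering the strongest formula in the catalogue could cost you the knockouts months before any tendon is tested.

In particular, avoid the Paigen diet with about 21% fat, 1.25% cholesterol and 0.5% cholic acid. It can abruptly wipe out a knockout group within a fortnight while wild types carry on for months. The animals appear to die of lung edema, probably brought on by excess lipid. Other groups' findings are mixed, so verify tolerance yourself before adopting any enriched feed.

Use standard chow, which already leaves these knockouts hypercholesterolemic, and confirm the difference from littermates in plasma. Should you need a wider gap, try a cholate-free Western diet on a few knockouts for a minimum of four weeks. Watch their breathing morning and evening, follow their lipids, and abandon it if levels keep climbing sharply or a casualty shows edema or emboli.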